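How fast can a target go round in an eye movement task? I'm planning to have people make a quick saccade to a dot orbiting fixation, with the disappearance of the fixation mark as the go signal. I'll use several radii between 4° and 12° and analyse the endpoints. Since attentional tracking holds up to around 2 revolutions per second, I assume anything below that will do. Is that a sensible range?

You will need to go much slower. That limit comes from different tasks and observers, and it doesn't tell you where saccades land. On a 12° orbit, expect them to fall about a quarter short at 0.5 revolutions per second (rev/s). At 2 rev/s they fall nearly half short, with double the amplitude scatter.

Shortfall appears to depend on linear speed, so work in degrees of visual angle per second.

1. Pick the smallest gain you can accept, where gain g is amplitude divided by radius. Try a ceiling of v = −100 ln[(g − 0.39)/0.56]. Gains of 0.90, 0.85 and 0.80 allow roughly 9, 20 and 31°/s.

2. Find the rate for each radius R from f = v/(2πR). At 20°/s, that is about 0.8 rev/s for 4° and 0.26 rev/s for 12°.

3. Mix in stationary targets for individual baselines of gain and peak velocity. Switch the dot off when the saccade starts, to limit adaptation. Don't discard short saccades, as that conceals the loss.

4. Pilot around the ceiling at your smallest and largest radii, once with equal linear speeds and once with equal rates, since rate plus radius fits almost as well. Use a common ceiling if gain is acceptable and agrees at equal linear speed, and separate ceilings otherwise.

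5. Examine direction on its own, as the ceiling only safeguards amplitude. At 12° and up to 0.5 rev/s, aim trails the dot's position at saccade onset by about 80 ms. Polar angle scatter at 12° is roughly √[6.5² + (360f × 0.087)²] degrees. Slow down if either is too large.

For faster motion, observers can time their saccade to meet the dot at a stationary goal on the orbit. At 10–12°, this largely restores gain up to 2 rev/s, but endpoints then report the goal. Making the dot move in jumps won't cure the undershoot.

Since you want saccades to the dot itself, start at 20°/s and confirm gain against your stationary trials.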